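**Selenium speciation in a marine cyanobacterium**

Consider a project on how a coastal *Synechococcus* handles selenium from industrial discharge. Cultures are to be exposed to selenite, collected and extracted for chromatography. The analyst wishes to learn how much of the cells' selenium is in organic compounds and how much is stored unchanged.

Apparent storage can depend on washing. In stationary *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* at 100 µg Se/L, plain washes leave more selenite than phosphate washes, with similar organic selenium.

For *Synechococcus*, test this by giving triplicate pellets three centrifugal washes in cold isotonic saline with or without 25 mM phosphate, under otherwise matched conditions. Compare peaks per recovered cell. Neither treatment reveals where selenite resides, so report both values. Keep plain saline if selenite is unchanged or organic peaks fall. Adopt phosphate for the organic analysis if selenite alone decreases.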